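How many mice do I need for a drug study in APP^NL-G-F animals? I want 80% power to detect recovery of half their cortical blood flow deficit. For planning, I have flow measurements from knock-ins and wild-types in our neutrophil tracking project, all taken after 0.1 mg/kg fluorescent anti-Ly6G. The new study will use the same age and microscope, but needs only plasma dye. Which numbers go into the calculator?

Most people would halve the gap between the existing groups and enter that as the effect size. However, your knock-ins may already have been partly treated. Even a labelling dose too low to deplete neutrophils can boost their flow, probably by reducing adhesion. Wild-types have little stalling to relieve and seem not to respond, so the shared injection narrows the gap. Your new animals will not get that help.

This rests on limited evidence, and reports from different labs are mixed, so verify it before fixing your numbers.

1. Image age-matched mice of both genotypes with plasma dye only. Record flow and count stalls as unmoving shadows. This gives the deficit your drug will actually face.
2. Give your usual anti-Ly6G to some of each genotype and vehicle or isotype to the others. Follow the same regions for as long as your tracking sessions lasted. Use the label to identify cells, remembering that remaining stalls do not exclude rescue.
3. Test the genotype-by-treatment interaction, and estimate the fractional flow rises beyond drift, a for knock-ins and w for wild-types.
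4. Convert your old fractional deficit d using D ≈ 1 − (1 − d)(1 + w)/(1 + a). Carry through all the uncertainties and check D against step 1.
5. Set the target difference to Δ = D/2. For 80% power at a two-sided 5% level, you need roughly 16s²/Δ² mice per arm, where s is the between-mouse standard deviation of antibody-free knock-in flow, expressed as a fraction of mean wild-type flow. Repeat across the interval for D.

Because Δ is squared, the bias matters. If labelling hid a third of the deficit, you would plan for more than twice the mice needed at the same variance.

If calibration is impossible, state that your calculation uses the deficit after anti-Ly6G, which probably understates the untreated one. Do not import a correction from another lab.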